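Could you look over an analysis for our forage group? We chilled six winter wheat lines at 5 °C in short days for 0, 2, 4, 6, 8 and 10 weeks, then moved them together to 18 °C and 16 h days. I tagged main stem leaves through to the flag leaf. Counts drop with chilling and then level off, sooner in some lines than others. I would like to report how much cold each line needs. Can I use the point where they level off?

Yes, go ahead. Leaf counts can mislead in timothy, where they often stay flat although cold speeds up or permits heading. Your plants are winter wheat, in which final leaf number is an established measure of vernalization, and your counts show the expected decline.

Plot each line's mean final leaf number, with its standard error, against weeks of chilling. Take the shortest treatment beyond which there is no further decline as saturation. Report that duration with your temperatures and photoperiod, noting that your series resolves it to about two weeks.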